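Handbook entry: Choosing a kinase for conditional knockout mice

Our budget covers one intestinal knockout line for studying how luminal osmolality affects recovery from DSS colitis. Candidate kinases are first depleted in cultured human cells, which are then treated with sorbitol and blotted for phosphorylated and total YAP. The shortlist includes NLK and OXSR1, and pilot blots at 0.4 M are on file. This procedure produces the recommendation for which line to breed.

1. Select candidates at 0.1 M sorbitol. Early regeneration adds roughly 100 mOsm/kg to colonic contents, and each mM of sorbitol supplies about 1 mOsm/kg. This dose can reduce YAP phosphorylation, whereas 0.2 M or more increases it. The pilot blots could therefore point to the wrong mouse.
2. Establish the reversal in parental cells first, because the evidence is sparse and laboratories disagree. Test 0, 0.05, 0.1, 0.2 and 0.4 M for 20 minutes at matched density.
3. Treat depleted and control cells together. Add 222 µL of 1 M sorbitol in medium to 2 mL, using plain medium in paired wells to control for handling. Lyse at 20 minutes.
4. Look for loss of the decrease in phospho-S127 and phospho-S381 relative to total YAP. Also measure CTGF and CYR61, since these show whether transcription follows.
5. Recommend the kinase needed for both effects. Expect OXSR1, because NLK drives nuclear entry under strong stress but appears unnecessary for the mild response.
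6. State in the proposal that the link between luminal osmolality and pathway activation in animals remains correlative.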